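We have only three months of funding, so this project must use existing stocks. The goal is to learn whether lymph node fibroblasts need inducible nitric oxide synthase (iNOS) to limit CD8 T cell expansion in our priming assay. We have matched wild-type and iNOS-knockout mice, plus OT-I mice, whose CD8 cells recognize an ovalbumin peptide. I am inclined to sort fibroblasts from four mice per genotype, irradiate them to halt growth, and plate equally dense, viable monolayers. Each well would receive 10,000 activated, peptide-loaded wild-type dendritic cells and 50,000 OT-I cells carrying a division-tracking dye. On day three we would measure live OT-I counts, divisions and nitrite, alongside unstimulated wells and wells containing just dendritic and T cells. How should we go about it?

Live OT-I counts and dye dilution will show how many T cells accumulated and how often they divided. Could a difference between fibroblast genotypes reflect something other than iNOS? Unequal monolayers could alter crowding or survival signals, but these come from matched mice and are equally dense and viable. Wells without fibroblasts establish how much suppression there is to lose, and unstimulated wells give the undivided baseline.

Might the wild-type dendritic cells supply enough nitric oxide to hide the knockout? Activated dendritic cells can express iNOS, and nitrite does not reveal which cell made it. However, the same dendritic cells go into both conditions, and the wells containing just dendritic and T cells show their baseline output. If suppression persisted with knockout fibroblasts because another source sufficed, then fibroblast iNOS would truly be dispensable in this assay. That still answers the question being asked.

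Would irradiation prevent the fibroblasts from responding? It stops division through DNA damage while generally leaving cytokine signaling and protein synthesis working. Interferon gamma and TNF from activated T cells induce iNOS, and 50,000 OT-I cells meeting their peptide should supply those signals early enough to affect divisions by day three. Both genotypes receive the same treatment, and the planned nitrite and suppression measurements would expose a failure to respond.

Are four mice per genotype enough? That would be thin for a subtle effect, but expansion compounds, so losing just one division roughly halves the yield. A major requirement for iNOS should therefore stand out against variation between mice. Measuring both counts and divisions also helps distinguish slower proliferation from poorer survival. Sorting and a three-day culture fit comfortably within three months, with no breeding needed.

I would run the experiment as you describe, using the existing stocks. I am reasonably confident that it will show whether the fibroblasts need their own iNOS to limit expansion in your assay.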